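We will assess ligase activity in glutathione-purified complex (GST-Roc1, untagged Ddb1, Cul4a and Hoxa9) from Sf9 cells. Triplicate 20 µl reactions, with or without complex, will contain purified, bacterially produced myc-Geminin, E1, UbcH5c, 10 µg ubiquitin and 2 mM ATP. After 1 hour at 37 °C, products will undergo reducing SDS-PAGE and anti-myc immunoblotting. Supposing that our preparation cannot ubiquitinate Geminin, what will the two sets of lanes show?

UbcH5c is a promiscuous E2 that can attach a little ubiquitin to some proteins without a ligase. Any such background would be weak and shared by both sets of reactions, so it would not mimic activity of the complex. The complex may also ubiquitinate itself, but those products carry no myc tag and will not be detected.

Both sets of lanes should therefore look alike, with a strong band of unmodified myc-Geminin at roughly 35 kDa and at most a faint band about 8 kDa above it. Adding complex will produce no extra ladder or high-molecular-weight smear. We will read matching patterns across the triplicates as no detectable ligase activity towards Geminin under these conditions.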